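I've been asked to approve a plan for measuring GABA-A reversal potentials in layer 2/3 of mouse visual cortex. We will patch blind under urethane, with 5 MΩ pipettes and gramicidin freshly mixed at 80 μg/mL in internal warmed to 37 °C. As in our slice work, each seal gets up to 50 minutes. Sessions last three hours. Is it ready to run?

I notice that the preparation has changed while the time limit has stayed the same. A limit only makes sense relative to how quickly successes arrive. If they arrive much sooner in the new setting, the rest of the allowance gets spent almost entirely on failures.

That applies to us. With this solution in living cortex, series resistance in good patches drops from roughly 1,100 to 50 MΩ within 10 minutes. I can't say whether warmth, freshness or concentration is responsible. Three failures at 50 minutes each would swallow most of a session, and I'd come away thinking the technique barely works.

So I'll amend the plan. I'll start a timer at the gigaseal, apply −10 mV steps, and note resistance every 30 seconds. Once it levels off below 100 MΩ, I record. Patches above that at 10 minutes reportedly never become usable, and since this rests on limited experience, I'll plot all our early attempts. But a gentle downward drift won't earn a long reprieve. At 10 minutes I'll take a new pipette and save the other 40.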